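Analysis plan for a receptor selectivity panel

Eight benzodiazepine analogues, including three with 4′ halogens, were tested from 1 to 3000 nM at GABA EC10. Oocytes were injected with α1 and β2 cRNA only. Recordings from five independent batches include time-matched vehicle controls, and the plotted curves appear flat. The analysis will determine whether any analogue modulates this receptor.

Flat curves need repeating with flumazenil when potentiation at the classical benzodiazepine site could be offsetting inhibition elsewhere. That site requires a γ subunit, which these receptors lack, so this cancellation cannot occur even with the halogenated analogues.

We will therefore analyze the existing recordings directly. Currents will be divided by the GABA-only response, corrected against vehicle controls, and summarized across batches with confidence intervals. Analogues whose ratios remain close to 1 will be reported as showing no detectable modulation of α1β2 receptors over the tested range.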